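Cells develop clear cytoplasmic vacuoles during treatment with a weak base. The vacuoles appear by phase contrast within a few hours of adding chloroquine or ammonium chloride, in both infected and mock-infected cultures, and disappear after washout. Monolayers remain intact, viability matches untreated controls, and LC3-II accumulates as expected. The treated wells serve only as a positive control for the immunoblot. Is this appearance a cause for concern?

No, this is the expected response to a weak base. Chloroquine and ammonia cross membranes uncharged, become protonated and trapped in acidic endosomes and lysosomes, and draw in water. The swollen compartments are the clear vacuoles you see by phase contrast.

Their appearance in mock-infected wells and reversal on washout both fit a drug effect, while the intact monolayers and normal viability show that the dose is tolerated. With LC3-II accumulating, the positive control is doing its job, so keep the same concentration and exposure time.

Leave the drug on until harvest and lyse promptly after a cold rinse, because LC3-II turnover can resume after washout, particularly with ammonium chloride. You would only need to lower the dose or shorten the treatment if cells began rounding up or detaching.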